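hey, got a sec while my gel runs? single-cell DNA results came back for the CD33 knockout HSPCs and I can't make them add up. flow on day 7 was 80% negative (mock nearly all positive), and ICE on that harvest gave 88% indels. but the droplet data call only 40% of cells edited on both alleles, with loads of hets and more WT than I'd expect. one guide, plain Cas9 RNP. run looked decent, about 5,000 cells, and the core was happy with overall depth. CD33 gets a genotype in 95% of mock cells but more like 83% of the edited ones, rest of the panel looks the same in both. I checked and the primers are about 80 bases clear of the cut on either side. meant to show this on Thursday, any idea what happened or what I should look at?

My bet is missed or miscalled deletions, and your knockout is probably fine. An 88% indel rate implies at least 76% biallelic cells among those ICE can see, which fits your flow. I'd look at these in order.

1. Short droplet amplicons like yours, about 200 bp, can lose deletions over roughly 40 bp despite intact primer sites, possibly because shortened products are recovered poorly. Losing both alleles could explain the drop from 95% to 83%. Losing one makes a cell look WT or homozygous edited, or het if the missed allele is scored unedited. Compare indel lengths with bulk amplicon reads from that harvest. If long deletions are depleted, test a longer amplicon whose reads still cover the cut.
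2. Cells with two different indels may be labeled het, while filtered indels can become WT or missing calls. Open the reads from about 20 hets and 20 WT cells. A true het should have an intact sequence across the cut in roughly half its reads. If those reads are absent, ask the core for per-cell allele calling with CRISPResso2 or equivalent.
3. Larger deletions may remove a primer site, even 80 bases out. Uncalled cells with plenty of CD33 reads suggest filtering, while almost none suggests either kind of deletion. Digital PCR can confirm the loss.
4. Doublets or ambient DNA could add real WT reads. If the hets have them, check for skewed allele fractions and tighten the cell filters.

Ask for the barcoded BAM today. For Thursday, lead with flow and ICE, and label zygosity as under reanalysis. If it stays unresolved, sort CD33-negative and positive cells and amplicon sequence both.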